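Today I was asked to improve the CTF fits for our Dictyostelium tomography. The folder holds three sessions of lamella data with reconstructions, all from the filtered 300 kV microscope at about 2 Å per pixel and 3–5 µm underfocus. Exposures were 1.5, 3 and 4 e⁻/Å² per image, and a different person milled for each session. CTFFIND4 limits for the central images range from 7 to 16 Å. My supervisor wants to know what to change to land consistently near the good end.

I could rank the sessions and copy the exposure of the best one, but three people probably milled to three different thicknesses. I might then credit the dose for someone's thin lamellae.

Within about 1 to 9 e⁻/Å², I should expect more electrons to make CTFFIND4 more confident about an untilted image without fitting appreciably further out. How far it fits goes with the thickness of the imaged area. That makes physical sense, because a deep specimen contributes many defocus values, whose outer Thon rings would cancel at any exposure. So thinner milling is the change to test, and I will work in this order.

1. I will pull one image per series, the one taken square to the lamella. Given the pretilt, this need not be stage zero.
2. I will log its confidence score and resolution limit as two distinct quantities.
3. I will measure the distance between the lamella surfaces in a side view of each tomogram. Nominal milling values won't do, since thickness varies within a lamella.
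4. I will graph the limit against that distance, with a symbol for each dose, and compare doses only where thicknesses overlap.
5. I will take the thickness associated with 7–8 Å as our milling goal and favour such areas during collection. Around 180 nm is a sensible provisional maximum for averaging, though no CTF cutoff is established there.
6. After the next session, I will measure both thickness and limit again. An improved score alone won't count as success.

I expect plenty of scatter, particularly at the lowest dose. Thickness has not been proven to be the cause, which is why the last step matters, and I shouldn't extend this reasoning to steep tilts or exposures under 1 e⁻/Å².

For alignment and averaging, I will suggest 3° steps over ±60°. That makes 120/3 + 1 = 41 images sharing 120–130 e⁻/Å², or about 3 e⁻/Å² apiece.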